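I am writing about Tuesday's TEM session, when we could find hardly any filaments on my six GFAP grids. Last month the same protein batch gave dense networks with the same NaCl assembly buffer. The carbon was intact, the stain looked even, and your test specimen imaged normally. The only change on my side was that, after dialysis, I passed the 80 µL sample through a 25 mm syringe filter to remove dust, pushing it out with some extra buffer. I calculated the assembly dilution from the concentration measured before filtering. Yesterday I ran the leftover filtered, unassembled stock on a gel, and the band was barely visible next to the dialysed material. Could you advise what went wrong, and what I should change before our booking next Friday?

Your GFAP was almost certainly lost and diluted at the filtration step. A 25 mm filter can retain as much as your entire 80 µL, its membrane adsorbs protein, and the extra buffer diluted whatever came through. Your gel confirms that the assembly reaction contained far less protein than you calculated.

Before Friday, I would do the following:

1. Start from the unfiltered dialysed stock if it is still fresh, or dialyse another aliquot of the same batch.

2. Skip the filter. To remove dust, spin the unassembled protein at about 16,000 g for 10 minutes and take the supernatant into a low-binding tube.

3. Measure the concentration after spinning, using dialysis buffer as the blank, and calculate the dilution from that.

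4. Assemble exactly as you did last month. Around 0.2 mg/mL for an hour at 37 °C is typical.

5. Do a trial a day or two ahead. Pellet an aliquot at about 100,000 g for 30 minutes and run the supernatant and pellet on a gel. Most of the GFAP should be in the pellet.

For the session, prepare freshly glow-discharged grids with both undiluted and fivefold diluted filaments. Please also bring the remaining assembly mixture, so that we can make more grids if needed, and one of last month's grids for comparison if you kept any.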